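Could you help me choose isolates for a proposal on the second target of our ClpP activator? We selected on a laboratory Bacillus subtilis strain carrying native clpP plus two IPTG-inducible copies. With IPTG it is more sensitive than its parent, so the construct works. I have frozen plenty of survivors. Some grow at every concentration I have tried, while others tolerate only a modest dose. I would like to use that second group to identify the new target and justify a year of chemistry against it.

Most people would first sequence the genomes of the modestly resistant group, reasoning that three clpP copies cannot all have failed. However, one failure can be enough. An ordinary missense change that disrupts assembly can yield subunits that trap wild-type ClpP in inactive complexes. The drug can also induce the native promoter until it swamps both inserts. Your two groups may therefore differ only in which copy mutated. Greater sensitivity shows that the inserts work, but it does not show that they mask mutations.

Do the following before committing to any chemistry.

1. Immunoblot ClpP in the parent and engineered strains, with and without IPTG, each with and without drug. Estimate each locus's share during exposure, since that is when the subunit ratio matters.

2. Plate independent cultures of both strains at 10⁷ to 10⁸ cells per plate, with drug and IPTG. Expected colonies equal cells times frequency, so a parental frequency of 10⁻⁶ means budgeting for 10 to 100 per plate in both.

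3. Measure your isolates' minimal inhibitory concentrations over a wide range. Keep the inoculum well below the reciprocal of the frequency, for example 10⁴ cells. Provisionally assign high resistance to the most expressed copy and intermediate resistance to weaker copies.

4. Sequence every copy and its promoter separately in several isolates from each group. Only isolates with all copies intact merit genome sequencing. Expect few or none.

5. Test dominance by adding purified mutant ClpP to a fixed amount of wild type, from equal amounts to a fourfold excess, and measuring drug-stimulated activity. Include an unrelated protein as a control. Confirm mixed complexes using different tags and native-gel immunoblots.

If the frequency matches the parent's, rethink the strain before collecting more survivors. Equalizing expression is untested, and even weak copies can yield resistance. This reasoning rests on narrow evidence, so let your own checks decide. For now, intermediate resistance alone cannot support the proposal.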